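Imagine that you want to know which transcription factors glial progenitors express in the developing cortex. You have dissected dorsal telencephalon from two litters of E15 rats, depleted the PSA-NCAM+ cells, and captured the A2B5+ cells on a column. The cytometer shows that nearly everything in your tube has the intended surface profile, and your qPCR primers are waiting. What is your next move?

Leave the lysis buffer on the shelf. About four in five of those cells are postmitotic neurons. They too are A2B5+/PSA-NCAM−, so another column keeps them.

Fortunately, they stick weakly and survive poorly under progenitor conditions. Give the cells about seven days on fibronectin/laminin in serum-free DMEM/F12 with N2 and 10 ng/mL bFGF. Passage twice, throwing away whatever floats. Harvest once a sister well shows no βIII-tubulin, and call your samples culture-expanded. That starting proportion rests on limited evidence, so stain some fresh cells as well.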